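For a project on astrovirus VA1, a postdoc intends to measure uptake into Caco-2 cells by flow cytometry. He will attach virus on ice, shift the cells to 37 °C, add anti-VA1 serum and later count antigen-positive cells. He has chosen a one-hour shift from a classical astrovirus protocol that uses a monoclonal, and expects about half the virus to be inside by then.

The hour is the weak point, because both virus and antibody have changed. Even for a single human astrovirus in Caco-2 cells, replacing one monoclonal with one serum moves half-escape from about one hour to two, well beyond measured genome release. Whether VA1 behaves similarly is something he has to find out, and cytometry leaves the antibody step in place.

He should prepare serum and no-serum wells for shifts of 0, 30, 60, 120, 180 and 240 minutes, at a dose where positive cells remain proportional to inoculum. The ratio of their background-subtracted positive percentages gives the escaped fraction. Appreciable infection in the unshifted serum well calls for better neutralization or stricter chilling, followed by a repeat. If over half has escaped at 30 minutes, he needs shorter shifts. If the series finishes under half or is still going up, he needs longer ones.

I would approve the plan with the interval interpolated between the two warmed samples flanking 50%, and the outcome renamed VA1 escape from this serum.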